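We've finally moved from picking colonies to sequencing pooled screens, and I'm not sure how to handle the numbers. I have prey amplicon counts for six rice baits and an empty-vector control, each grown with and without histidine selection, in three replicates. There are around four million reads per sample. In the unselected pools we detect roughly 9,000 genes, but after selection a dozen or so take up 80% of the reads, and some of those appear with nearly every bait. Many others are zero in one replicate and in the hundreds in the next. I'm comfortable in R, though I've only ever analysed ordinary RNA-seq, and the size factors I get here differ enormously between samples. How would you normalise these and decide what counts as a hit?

I'd normalise by total counts and call hits by comparing each bait with the other baits. Median-of-ratios assumes most genes are unchanged, which selection violates, hence your size factors.

1. Keep preys reasonably detected in either selected or unselected pools, since real hits can start rare. Check replicate agreement on log CPM.
2. Supply library-size factors to DESeq2, or use edgeR without TMM. Estimate dispersions separately for selected and unselected samples where possible, as selection is much noisier.
3. For each bait, calculate enrichment over its unselected pool, then compare selected samples against empty vector and the other baits. Dominant preys depress everything else, so check that rankings survive removing them from the totals.
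4. Start by requiring fourfold enrichment and specificity, FDR below 0.05 for enrichment, and support in at least two replicates. Zeros alternating with hundreds usually reflect few founder cells, so treat single-replicate hits as provisional.
5. Flag preys enriched with empty vector or most baits as likely autoactivators or sticky proteins, allowing for related baits sharing partners. Check reading frame if you have junction reads.

Y2H-SCORES is an R workflow built for this design and makes a useful comparison. Retest 20 to 30 pairs across your ranking to set the final cutoff. If dropout is severe, more diploids and shorter selection will help more than deeper sequencing.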